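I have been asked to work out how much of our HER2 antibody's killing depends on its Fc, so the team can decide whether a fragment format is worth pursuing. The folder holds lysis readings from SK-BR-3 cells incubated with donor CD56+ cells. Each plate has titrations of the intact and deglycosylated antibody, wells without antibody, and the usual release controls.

First I must set the baseline from effectors plus targets without antibody, and subtract that from both titrations. Intact minus deglycosylated is tempting, but primary cells are sensitive enough to respond to deglycosylated antibody that looks dead in FcγRIIIa-binding and NK92 assays. Its curve may sit roughly 200-fold rightward, reaching about 40% of parent lysis by 1 µg/ml. Calling that Fc-independent could promise activity a fragment won't have. I'll plot it as a weakened antibody, donor by donor, and request F(ab')2 or CD16-blockade wells before crediting any killing to the binding arms.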